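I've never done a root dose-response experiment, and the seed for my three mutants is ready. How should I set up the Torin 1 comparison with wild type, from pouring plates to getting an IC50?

Germinate everything without drug, transfer matched seedlings to a Torin 1 series and measure only new growth, which keeps germination differences out of the result. Assuming Arabidopsis, I would pilot this with wild type first:

- Make a 1 mM stock in DMSO (0.61 mg/mL), warming gently until clear, and freeze aliquots at −20 °C.
- Autoclave half-strength MS with 0.5% sucrose, 0.5 g/L MES and 1% agar at pH 5.7. Cool to 50 to 55 °C and add Torin 1 to 0, 0.03, 0.1, 0.3, 0.6, 1 and 3 µM, with 0.3% DMSO throughout. Pour 40 mL per 12 cm square plate, including a DMSO-free plate to check the solvent's effect.
- Sterilise twice the seed you need, stratify for two to three days at 4 °C and grow vertically on plain medium for four to five days at 22 °C in long days.
- Transfer four seedlings of each genotype to every plate, varying their order, with three plates per dose. Lift them under the cotyledons and mark the root tips on the plate back.
- Scan with a ruler after four days and trace growth beyond the marks in Fiji.

Adjust the doses to bracket the pilot's midpoint, then do three independent runs. Average each genotype within each plate and express growth as a percentage of its own DMSO control, since the mutants may already have short roots.

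Fit a four-parameter logistic curve for each genotype and run in Prism or R's drc package. Read off the concentration giving 50% of control growth and state that definition, because the software's default IC50 is halfway between the fitted plateaus. Compare log IC50 values with wild type using ANOVA, with run as a block, and Dunnett's test.

Torin 1 precipitates readily, so inspect the highest doses under a microscope. If crystals appear before you reach 50% inhibition, report the IC50 as above your highest clear dose or switch to the more soluble AZD-8055.

Some poorly soluble inhibitors, such as rapamycin, can stop acting on plates within two days, which would inflate a four-day IC50. Torin 1 may not do this, so check in the pilot by marking the tips daily and dividing each day's growth by the DMSO control's for that day. Keep the four-day total if inhibition holds. If the ratio climbs back towards 1, use the days before recovery, with the same window for every genotype.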